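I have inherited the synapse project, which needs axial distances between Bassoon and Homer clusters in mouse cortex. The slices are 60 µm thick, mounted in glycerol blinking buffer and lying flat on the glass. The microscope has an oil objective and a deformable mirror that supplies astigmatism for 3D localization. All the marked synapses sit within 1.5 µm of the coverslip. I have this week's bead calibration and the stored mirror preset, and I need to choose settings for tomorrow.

Does the preset need changing? It would if I were focusing tens of micrometres in, where higher-order spherical aberration survives correction and rounds off the spots. There I would increase the astigmatism with depth, guided by simulations. But that aberration depends on how much tissue the light crosses to reach the objective, and my synapses are within 1.5 µm of the glass. The tissue beyond them adds only background. I will correct the mirror, apply the stored preset, check that the spots elongate both ways through focus, and use the bead calibration.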